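Dear Tomas,

Two days of moth eggs leave a small predatory bug with little appetite for caterpillars, even once the eggs are gone. It probably coasts on reserves, so consumption measured in bugs given only caterpillars badly overpredicts its intake.

A cancer line, meanwhile, can almost stop forming colonies in serum-rich agar after several days in reduced serum. That remains unexplained, but both cases show a previous diet reaching into a later test.

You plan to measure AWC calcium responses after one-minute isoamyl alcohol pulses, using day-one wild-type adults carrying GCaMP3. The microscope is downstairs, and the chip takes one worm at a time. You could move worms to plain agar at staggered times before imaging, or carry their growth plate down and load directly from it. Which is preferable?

Your options differ in the nourishment immediately preceding measurement, which a common buffer may not cancel. The lawn is your version of the eggs or serum. Deprivation raises one of those readouts and lowers the other, so the direction must come from worms themselves. Direct loading can erase the average removal response altogether, inviting the false conclusion that your odor never arrived.

Choose the plain agar, because fasting can be necessary for this response. Nobody knows why, and other labs' findings are mixed, so compare directly loaded worms with groups held for 15, 30, 60 and 120 minutes. Use at least ten each, with buffer-only controls, then standardise on the earliest reliable time, including minutes spent in the chip.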